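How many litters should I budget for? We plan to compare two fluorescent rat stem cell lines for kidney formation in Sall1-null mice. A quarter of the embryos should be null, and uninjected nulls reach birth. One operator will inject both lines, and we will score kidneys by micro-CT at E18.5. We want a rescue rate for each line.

**Best answer:** Before calculating numbers, notice that your comparison rests on one endpoint long after the process begins. By then, unequal performers can look alike. A weak T cell receptor, for instance, can match a strong one overnight because the activation signal levels off, though they differ at four hours.

Your lines could converge at zero for another reason. In Osr1-null hosts, rat kidneys require around 30–40% rat cells in the tail, and embryos that chimeric don't live past about E14.5. The survival of your uninjected nulls says nothing about this. I'd suspect the same loss in your cross, in which case extra litters would only buy more negatives. Sall1 also vacates a narrower niche, and whether rat cells can rescue it remains unsettled.

Budget first for a pilot at E13.5, ideally including Osr1 hosts. Genotype every embryo, record viability, and plot kidney number against tail chimerism measured by flow cytometry. Then size the main experiment by how many live nulls per litter reach about 30–40%, treating that threshold as provisional. Compare the lines at similar chimerism, and allow five to seven days of organ culture if you need differentiated nephrons.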